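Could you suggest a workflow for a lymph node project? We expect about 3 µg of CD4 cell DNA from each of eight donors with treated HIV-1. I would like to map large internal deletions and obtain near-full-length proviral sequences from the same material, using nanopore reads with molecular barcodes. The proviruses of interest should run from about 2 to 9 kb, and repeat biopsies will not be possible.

Each sequence in such a dataset is a consensus of reads descended from one barcoded molecule, so long proviruses appear only if they last through amplification. With the following schedule they do. It preserves bands from 700 bp to 10 kb and makes enough DNA for nanopore sequencing. Sorting by size as a precaution would only consume your biopsies.

Divide each donor's DNA into six 500 ng reactions. Pre-amplify for six cycles with LongAmp Taq and outer primers, clean up, and add barcodes and universal tails to both ends in two nested cycles. Clean again.

The central step is to amplify with universal primers in four rounds of ten cycles, extending for ten minutes at 65°C. Purify with 1.0× beads after every round, elute in 30 µl, and move 10 µl into fresh mix for the next.

After sequencing, reject chimeric barcode pairs and build consensuses from groups of at least 15 reads. Merge similarly sized sequences above 99.5% identity, then map your deletions and long genomes from that one set.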